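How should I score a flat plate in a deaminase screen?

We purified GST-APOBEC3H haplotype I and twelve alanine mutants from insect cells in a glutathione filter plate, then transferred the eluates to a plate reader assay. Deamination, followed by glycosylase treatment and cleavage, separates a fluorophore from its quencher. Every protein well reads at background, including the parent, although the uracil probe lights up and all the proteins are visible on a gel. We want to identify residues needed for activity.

Scoring these proteins as inactive could mislabel working enzymes, because the parent fusion can lose all detectable activity on elution. Repeat the capture, wash, and immediately add probe to 100 nM directly to the beads in reaction buffer. Keep them suspended for two hours at 37°C, then filter off the liquid for glycosylase treatment, cleavage and reading. Match bound protein amounts, include the E56A catalytic mutant, and score mutants only once the parent works. This loss is thinly documented, so check it with equal amounts of bound and eluted parent from one batch.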